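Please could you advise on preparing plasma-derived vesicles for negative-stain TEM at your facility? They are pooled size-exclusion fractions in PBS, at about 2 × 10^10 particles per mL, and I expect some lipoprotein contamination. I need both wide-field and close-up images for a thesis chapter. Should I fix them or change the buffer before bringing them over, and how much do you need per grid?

Please bring them unfixed in PBS, on ice, ideally within a day or two of collection. Each grid takes about 5 µL, so 30 to 50 µL covers repeats and a dilution. Your concentration is a reasonable starting point, and some column buffer would be useful as a blank.

There's no need to exchange the buffer, which would cost you particles. Phosphate does precipitate with uranyl stains, but rinsing the grid deals with that. I'd adsorb the sample to a freshly glow-discharged carbon-coated grid for two to five minutes, rinse on two or three water drops, stain with 1 to 2% uranyl acetate for 30 to 60 seconds, then blot and dry. If coverage is sparse, adsorb for longer or concentrate about fivefold with a 100 kDa filter.

Fixation is optional for imaging, and five minutes in 1% glutaraldehyde on the grid is usually enough. If the plasma is human, confirm biosafety requirements before coming, as you may need to fix beforehand, typically in 2% paraformaldehyde.

Plan on several wide fields at around 10,000× and close-ups at 40,000 to 60,000×, from different grid squares. Vesicles usually dry into cup shapes, while lipoproteins look like smooth, pale spheres and may well outnumber them. Shape is only suggestive, so support the chapter with CD9 and ApoB blots or immunogold labelling.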